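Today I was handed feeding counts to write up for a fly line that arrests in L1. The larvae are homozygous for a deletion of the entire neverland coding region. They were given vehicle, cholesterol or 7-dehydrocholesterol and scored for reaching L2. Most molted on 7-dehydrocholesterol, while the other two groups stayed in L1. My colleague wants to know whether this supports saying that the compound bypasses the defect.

A rushed review might dismiss these molts as a general boost from extra sterol, and that would be mistaken. Such boosts occur when a weakened pathway retains activity, as after RNAi, so that more substrate yields more hormone. These larvae lack the whole coding region and make no Neverland enzyme for extra cholesterol to drive. A molt on its product, 7-dehydrocholesterol, therefore indicates bypass. I will compare the L2 fractions with vehicle across replicate vials as usual, and report that the compound enters downstream of the block.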